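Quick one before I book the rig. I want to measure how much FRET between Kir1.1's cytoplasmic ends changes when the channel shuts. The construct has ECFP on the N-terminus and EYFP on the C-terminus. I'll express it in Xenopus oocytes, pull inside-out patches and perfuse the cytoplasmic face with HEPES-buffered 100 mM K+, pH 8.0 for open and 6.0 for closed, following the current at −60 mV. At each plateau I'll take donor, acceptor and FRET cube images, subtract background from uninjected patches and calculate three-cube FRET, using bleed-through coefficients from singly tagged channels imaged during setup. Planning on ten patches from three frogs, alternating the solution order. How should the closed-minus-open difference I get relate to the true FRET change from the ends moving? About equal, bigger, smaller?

The pH step acts on the fluorophores as well as on the gate. EYFP has a pKa near 7, and its protonated form barely absorbs ECFP emission or fluoresces. Roughly 90% of the acceptors will work at pH 8.0, but only about 10% at pH 6.0, and fewer still if the potassium is supplied as chloride. ECFP dims much less. Most of the sensitized emission will therefore vanish on closure even if the ends never move, whereas a plausible movement would change it by only tens of percent. The quenching is fast and reversible, so alternating the solutions will reproduce it faithfully.

The remaining question is whether the three-cube calculation removes this effect. A donor-normalized index does not, and will show a large fall. An acceptor-normalized FRET ratio cancels the loss to first order, because dark EYFP drops out of both numerator and denominator. However, the surviving acceptors in a tetramer face less competition for donors, which can raise that ratio without any movement. The ratio also becomes a small remainder, left after subtracting ECFP bleed-through, divided by a very weak yellow signal. Slight errors in background or in coefficients measured at another pH could then rival the real change.

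The measured difference will not be about equal to the true one, or a fixed multiple of it. For corrected FRET intensity or a donor-normalized index, expect a spuriously negative difference, probably much bigger than the conformational change. With acceptor normalization, even the sign is unreliable. Before booking the rig, switch to an acid-tolerant acceptor such as mCherry with a suitable donor, or use an alkaline-shifted channel mutant that gates above about pH 7.5. Measure the coefficients at both pH values, and put an identically tagged channel that stays open, such as K80M, through the same steps to reveal any remaining optical effect.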